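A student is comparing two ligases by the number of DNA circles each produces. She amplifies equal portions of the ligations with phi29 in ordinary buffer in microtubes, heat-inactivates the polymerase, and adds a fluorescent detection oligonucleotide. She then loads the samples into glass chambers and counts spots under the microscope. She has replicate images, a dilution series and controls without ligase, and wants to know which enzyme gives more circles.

Keep the ordinary buffer and compare the two ligases by their spot counts.

**Question 1. When does ordinary buffer make such counts unreliable?**

Trouble arises when circles are amplified while tethered to streptavidin-coated glass. Their products spread into faint, uneven objects with several peaks, so some are lost and others are divided. In that format, 15% PEG 4000 during amplification gives about one bright spot per captured circle.

**Question 2. Which detail settles the matter here?**

Her amplification took place in microtubes and ended before the DNA met any glass. Products made in solution coil up on their own, and there was no slide for them to spread over as they grew. PEG has no established benefit there. The evidence on that is preliminary, and paired tubes with and without it would let her check.

**Question 3. How should she finish the analysis?**

She should apply one threshold to all images, choose dilutions where counts are proportional to input, and subtract the counts without ligase. After correcting for dilution, she can report the ratio between enzymes with its variation across replicates.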